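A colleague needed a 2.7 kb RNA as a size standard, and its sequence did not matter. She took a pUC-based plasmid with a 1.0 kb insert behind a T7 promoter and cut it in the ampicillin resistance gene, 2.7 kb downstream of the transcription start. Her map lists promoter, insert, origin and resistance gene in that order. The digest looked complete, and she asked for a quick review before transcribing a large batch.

Template length sets RNA length only if the polymerase reaches the end, and a pUC-type origin can stop T7 polymerase even where no terminator is annotated. Her transcript crosses that origin, so she should be prepared for roughly half the molecules to be short. Complete digestion cannot remove a stop within the sequence.

She should measure from the transcription start to the origin's near edge and treat that as her maximum length. If it is 1.4 kb, she needs to clone at least 1.3 kb more DNA between promoter and origin, then end the template at 2.7 kb, before the origin begins. Alternatively, she can amplify 2.7 kb of origin-free DNA with a forward primer carrying the T7 promoter. Either template must contain only one such promoter.

The exact stop is not established, and its strength may vary with origin orientation and reaction conditions. New DNA can also bring its own stops. She should therefore run a small, DNase-treated reaction on a denaturing gel and scale up once it shows a single band.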